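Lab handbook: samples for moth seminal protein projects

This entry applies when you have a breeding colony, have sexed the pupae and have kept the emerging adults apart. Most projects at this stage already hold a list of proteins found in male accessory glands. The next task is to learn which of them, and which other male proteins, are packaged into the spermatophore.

1. Allow five minutes of copulation, then gently remove the female, because a spermatophore formed inside her may retain her proteins despite rinsing.
2. Keep the male alive in a clean pot. In *Spodoptera exigua*, he finishes the spermatophore alone. Test other species first, and dissect straight after mating if they fail.
3. Harvest only complete specimens, since partial ones may lack components.
4. Snap-freeze immediately and extract with inhibitors, because his own proteases appear to cleave protein without her.
5. Compare with natural spermatophores and both sexes' virgin tracts, as purity remains unproven.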